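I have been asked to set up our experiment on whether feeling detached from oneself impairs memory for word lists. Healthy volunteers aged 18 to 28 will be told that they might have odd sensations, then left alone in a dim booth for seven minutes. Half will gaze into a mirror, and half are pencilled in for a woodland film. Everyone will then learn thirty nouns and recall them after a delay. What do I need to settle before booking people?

My recall comparison depends on the groups differing in depersonalization/derealization (DPDR), so the film is my first problem. In a booth like ours, nature footage raises DPDR in people with average or high trait dissociation. Both groups could end up learning the nouns while detached, and I could miss a real memory cost.

Reading a factual article gives no detectable DPDR rise at any trait level. A magazine feature on fresco painting will do, in the same booth and light for the same seven minutes. I won't count on a blank screen, since sitting idle in the gloom might itself be the cause.

I need trait scores from an earlier day, plus separate DPDR and absorption ratings before and after in both groups. Reading still increases absorption in average and high scorers, so I can't call it inert. I'll recruit enough people to see whether the mirror raises DPDR more than the control does, including among high scorers.

First I'll pilot mirror, film and article. If both controls raise DPDR, I'll rework the booth and warning. If the film raises it more than the article, or I can't tell, the article goes into the protocol.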